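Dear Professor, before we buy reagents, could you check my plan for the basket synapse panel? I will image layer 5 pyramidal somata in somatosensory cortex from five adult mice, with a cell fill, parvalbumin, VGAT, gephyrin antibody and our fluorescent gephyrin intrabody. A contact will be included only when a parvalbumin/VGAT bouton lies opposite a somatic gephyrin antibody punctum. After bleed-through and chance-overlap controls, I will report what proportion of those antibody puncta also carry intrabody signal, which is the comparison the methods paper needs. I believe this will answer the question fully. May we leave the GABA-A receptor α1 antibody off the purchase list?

The quantity wanted is the fraction of gephyrin antibody puncta at somatic basket contacts that also show intrabody signal. I need to work out whether a receptor stain would change either the numerator or the denominator.

Selecting on gephyrin antibody will miss any basket synapses with little gephyrin or a poorly recognised form of it. That would matter for a census of synapses, where α1 could provide an independent postsynaptic marker. Here, though, antibody-positive puncta are the declared population, so the missed contacts fall outside the claim.

Could the contacts be misidentified without α1? Parvalbumin and VGAT together identify the bouton, the fill outlines the pyramidal soma, and apposed gephyrin marks the postsynaptic side. That is adequate anatomical evidence. Requiring α1 would add a condition about receptor composition that the comparison does not need.

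Could the agreement be artificial? Bleed-through and accidental overlap in a crowded perisomatic region are the obvious routes, and both have controls. The two probes might interfere with each other, or intrabody expression might alter the clusters, but an α1 stain would not straightforwardly resolve either possibility. Nothing described gives me a particular reason to expect serious interference, and the stated result is co-labelling in intrabody-expressing cells, which is exactly what will be observed. Five mice is reasonable replication for that descriptive estimate.

I am confident that the α1 antibody can stay off the purchase list. Go ahead as planned, and describe the result just as proposed, as the proportion of antibody-defined puncta at these contacts that carry intrabody signal.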